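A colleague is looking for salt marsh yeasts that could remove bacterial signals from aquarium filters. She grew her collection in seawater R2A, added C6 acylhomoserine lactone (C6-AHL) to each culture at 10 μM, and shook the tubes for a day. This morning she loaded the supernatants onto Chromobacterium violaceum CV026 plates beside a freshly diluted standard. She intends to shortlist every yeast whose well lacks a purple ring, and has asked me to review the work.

That shortlist could credit every yeast with something the broth did. Even sterile seawater R2A can eliminate the CV026 response to this dose within a day, which a fresh standard cannot reveal. She should grow the yeasts as before, pellet them, discard all the broth, and restore the volume with phosphate-buffered saline containing 10 μM C6-AHL. She should shake these suspensions overnight at 30°C alongside the same solution without yeast. A missing ring deserves follow-up only when that incubated control produces clear purple and the sample's pH remains below 7.5.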